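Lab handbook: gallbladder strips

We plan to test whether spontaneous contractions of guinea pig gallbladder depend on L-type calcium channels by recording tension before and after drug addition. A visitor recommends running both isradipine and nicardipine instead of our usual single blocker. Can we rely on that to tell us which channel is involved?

With one blocker, your choice can decide the verdict. In isolated mouse renal pelvis, 1 µM isradipine abolishes detectable Ca²⁺ waves, while 1 µM nicardipine largely spares their frequency and propagation. Gallbladder might not behave that way. Pairing the drugs exposes disagreement but cannot identify the channel.

1. Give separate strips isradipine, nicardipine, TTA-A2 or vehicle, to check T-type involvement and drift too.
2. Step tenfold from 1 nM to 10 µM against each strip's baseline, since potency matters.
3. If both dihydropyridines suppress contractions below 1 µM, report support for L-type dependence. If they disagree, report by drug and assign no channel.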